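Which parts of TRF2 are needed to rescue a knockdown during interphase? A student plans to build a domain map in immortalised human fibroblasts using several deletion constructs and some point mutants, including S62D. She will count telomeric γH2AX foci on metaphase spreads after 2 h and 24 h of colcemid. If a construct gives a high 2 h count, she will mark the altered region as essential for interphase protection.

The map is about interphase, but every cell contributing to it would be scored at metaphase.

**Question 1. How could that put a false requirement on the map?**

Early foci are usually assumed to predate mitosis, since arrested cells normally appear to stay protected for about four hours. S62D breaks that assumption. Like S62A, it protects interphase telomeres in TRF2-depleted human fibroblasts yet allows metaphase foci after 2 h. Those foci reflect real deprotection, but the student's rule would assign it to the wrong part of the cycle. It is not established whether changes elsewhere in TRF2 do the same, and fixed spreads cannot date the foci from her deletions.

**Question 2. What should she collect for each construct?**

Above all, she needs untreated interphase nuclei, scored for γH2AX foci that coincide with telomeres. Alongside them she should prepare spreads after 2 h and 24 h of 100 ng/mL colcemid. Full-length wild-type TRF2 provides the standard for rescue. Knockdown without rescue shows that failed protection would be visible, so a low nuclear count can be believed. Cells without knockdown display the normal increase by 24 h, which overexpressed wild type would suppress.

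**Question 3. How should the counts become a map?**

She should set each construct against wild-type rescue twice, nuclei against nuclei and 2 h spreads against 2 h spreads, because telomeres are not resolved equally in the two assays. Extra foci in nuclei indicate failed interphase rescue. Extra foci only in spreads indicate a loss of protection seen at metaphase, and that construct's early count cannot substitute for the nuclear one. Each arrest time needs its own column, since a difference alone would hide mitotic damage present by 2 h. She should draw the interphase map from the nuclei and display the two metaphase results beneath it.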